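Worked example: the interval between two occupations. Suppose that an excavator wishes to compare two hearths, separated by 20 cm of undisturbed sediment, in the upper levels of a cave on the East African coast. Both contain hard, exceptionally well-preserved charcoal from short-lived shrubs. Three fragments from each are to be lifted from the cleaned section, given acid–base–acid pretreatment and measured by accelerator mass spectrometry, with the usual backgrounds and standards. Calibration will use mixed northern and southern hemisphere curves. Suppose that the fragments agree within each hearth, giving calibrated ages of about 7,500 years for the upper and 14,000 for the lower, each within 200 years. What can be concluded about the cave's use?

If the interval were wrong despite good backgrounds and standards, the fault would probably lie in something those controls never experienced, such as burial. Younger humic carbon could survive pretreatment and affect all three fragments alike. The lower hearth retains roughly 22% of modern radiocarbon and the upper roughly 44%. A residue of 1% modern carbon would make them about 300 and 100 radiocarbon years too young, respectively. Creating the whole gap from two hearths of the lower age would require over a quarter of the upper sample's carbon to be modern. Hard, well-preserved charcoal tolerates thorough alkali extraction, so even 1% is pessimistic. Such traces matter greatly near 40,000 years, but little here.

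The laboratory controls also cannot show whether the charcoal belongs to the fires. However, displaced fragments would have to give three matching ages in each hearth, in the correct order, within undisturbed deposits. That is unlikely. Short-lived shrubs largely remove the old-wood problem, and the choice of hemispheric mixture shifts ages by only decades.

The remaining risk lies in interpreting the sediment between the hearths. Twenty centimeters over this interval averages about 3 cm per thousand years, which is plausible in a cave. It could represent slow accumulation, or brief deposition with long pauses, and two dates cannot distinguish these. Visits might also have left no hearth in this particular section.

The dates can be accepted as showing that people made fires in the cave about 14,000 and 7,500 years ago, in the terminal Pleistocene and the Holocene. These episodes were about 6,500 years apart, with an uncertainty of roughly 300 to 400 years. That is the interval between these two hearths, and it establishes neither abandonment nor continuous use. Deciding between those requires artifacts, micromorphology and dates from the intervening sediment.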